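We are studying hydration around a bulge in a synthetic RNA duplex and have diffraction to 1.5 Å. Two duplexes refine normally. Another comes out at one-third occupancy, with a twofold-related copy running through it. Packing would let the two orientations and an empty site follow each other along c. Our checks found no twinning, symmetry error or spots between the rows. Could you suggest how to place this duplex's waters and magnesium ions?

Build in a temporary cell with c tripled, because your present map mixes solvent with the mate's atoms. Include that duplex once, without overlap, and three translated copies of the others, kept identical throughout. Make everything fully occupied.

Reindex as (h, k, 3l) and, crucially, extend your free-R flags to every unmeasured reflection. REFMAC5 then fills those terms, separating the densities.

The map is model-biased and experience is limited to one structure, so check coordination geometry. For deposition, collapse to the true cell, give that duplex and its solvent 0.33 occupancy, and refine against the original data.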